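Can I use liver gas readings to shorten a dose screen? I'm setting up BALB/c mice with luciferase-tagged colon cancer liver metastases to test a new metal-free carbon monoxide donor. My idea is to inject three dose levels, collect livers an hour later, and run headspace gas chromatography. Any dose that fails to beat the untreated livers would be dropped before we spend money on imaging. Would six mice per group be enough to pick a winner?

That shortcut could label a working dose inactive before you ever looked at its tumors. Intravenous CO-116 can slow breast cancer lung metastases in immunocompetent mice while lung CO shows no measurable rise at one hour. The likely reason is that variation in the animals' own CO swamps a small, short-lived addition. Effective doses do raise target-organ CO in NSG mice with human tumors, so you need to find out how your donor behaves in your model.

I would choose by response and tolerability. That is practical, although it hasn't been shown to outperform other ways of selecting doses.

1. Pilot all three doses for two to four weeks with about six tumor-bearing mice per group, tracking body weight. Pair every dose with its CO-depleted product, so an effect of the leftover molecule isn't credited to CO.

2. Write down the rule first: the lowest tolerated dose with a worthwhile reduction in growth and a 95% confidence interval that excludes no effect.

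3. Image weekly. Fit ln(signal) = a + b×day + c×treatment + d×day×treatment using generalized estimating equations, with mouse as the cluster. The whole interval for d should be negative. Run any competing schedules side by side at the same weekly total.

4. If you want liver CO to count, sample early as well as at one hour. Include a tissue-free blank and a CO-spiked homogenate, and fix the assay if either fails. Treat CO as support only if it follows response across doses.

5. Before reading anything into a flat result, calculate mice per group as 16×(standard deviation/difference)². If your scatter were twice the rise you sought, you would need about 64, so six would tell you little.

6. Confirm reduced tumor burden in liver sections.

Keep the imaging, and advance the dose that meets your growth and tolerability rule even if its liver CO matches the controls.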